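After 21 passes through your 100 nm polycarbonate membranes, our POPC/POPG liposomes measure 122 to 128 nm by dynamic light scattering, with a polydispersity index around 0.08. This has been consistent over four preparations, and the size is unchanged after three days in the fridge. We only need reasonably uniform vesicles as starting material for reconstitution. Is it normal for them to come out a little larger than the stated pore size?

Yes, that's entirely normal. Extrusion through 100 nm pores commonly gives diameters of about 110 to 140 nm by dynamic light scattering, for two main reasons:

- Vesicles deform as they squeeze through the pores, so they can emerge intact and relax to a somewhat larger diameter.
- Light scattering reports an intensity-weighted hydrodynamic size, which favours the larger vesicles in the population.

A polydispersity index of 0.08 indicates a narrow distribution, and with four matching preparations that hold their size, you have good starting material. I'd keep the protocol as it is, since extra passes will make little difference.

For the reconstitution itself, a few things are useful to know:

- Keep the liposomes at 4 °C and aim to use them within about a week. If you freeze them, extrude again after thawing.
- Match the osmolarity of the reconstitution buffer to the solution inside, so they don't shrink or swell.
- If you destabilise them with detergent, titrate a small aliquot while following turbidity at 540 nm to find the saturation point.

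Adding and removing detergent usually changes the size distribution anyway, so the next measurement worth making is on the finished proteoliposomes.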